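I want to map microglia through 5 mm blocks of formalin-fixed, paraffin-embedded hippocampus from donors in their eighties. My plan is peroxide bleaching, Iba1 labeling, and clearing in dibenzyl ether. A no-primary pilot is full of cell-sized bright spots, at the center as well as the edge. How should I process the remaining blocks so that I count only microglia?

Such spots arise because aging brain accumulates lipofuscin, which often stays fluorescent after peroxide. Quench it before Iba1 labeling, since copper applied afterward suppresses specific fluorescence in cleared blocks. Give bleached, washed tissue three hours in darkness in 10 mM copper sulfate, buffered at pH 5 with 50 mM ammonium acetate. Start staining after two one-hour PBS washes and an overnight wash. The quenching persists through clearing. Findings elsewhere are mixed, so verify that spots fade and microglia stay bright in identically imaged pieces with and without copper, including no-primary controls.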